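A fly driver line is meant to light up chosen neurons so that their normal shapes can be traced. I've been reading that a line can apparently shorten the branches it labels, possibly through toxicity. The images are bright and repeatable, and it takes an independent line to expose the discrepancy.

Paired patch recordings are meant to count connections between neurons. In rat hippocampal slices they can find far fewer than pipette-free imaging, perhaps because nucleotides leaking from the tips suppress transmission. The mechanisms would be quite different, but both methods seem to change every sample while delivering data that look excellent.

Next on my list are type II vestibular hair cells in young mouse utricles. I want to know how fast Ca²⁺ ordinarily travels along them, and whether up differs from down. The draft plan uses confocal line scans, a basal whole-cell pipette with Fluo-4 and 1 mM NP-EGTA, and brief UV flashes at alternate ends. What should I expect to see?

I would never see a cell that wasn't attached to my delivery system, so its influence would pass for physiology. My pipette corresponds to the driver, present in every replicate, and the chelating cage to the nucleotides, an ingredient with a second activity. In cochlear outer hair cells, this setup slows spread toward the base as much as threefold, probably because fresh cage keeps arriving and soaks up Ca²⁺. I suspect I'd get slow, apex-favouring signals and mistake them for polarity, though that needs checking in the utricle.

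Slice workers can omit their nucleotides, but I need my cage, so the pipette has to go. I'll start with NP-EGTA AM and Fluo-4 AM at 20 µM each, plus 250 µM sulfinpyrazone, for 40 minutes at 37°C, then rinse and flash intact cells. Since concentrations will be unknown, I'll compare directions within batches at matched amplitudes. A few patched cells should show whether the bias occurs here, but the speeds I report will come from unpatched ones.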